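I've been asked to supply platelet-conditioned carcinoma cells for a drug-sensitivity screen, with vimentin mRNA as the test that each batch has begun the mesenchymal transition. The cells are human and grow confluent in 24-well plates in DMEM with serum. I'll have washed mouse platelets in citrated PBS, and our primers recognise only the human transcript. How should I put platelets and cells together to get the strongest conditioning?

The obvious worry is platelet RNA contaminating the measurement, but our primers won't amplify mouse message. What holds my attention is that something kept deliberately quiet has to cross a different fluid before it meets its intended trigger. If that fluid lets it fire on the way, part of its effect may be spent before it arrives, and the target will seem less responsive than it is.

My platelets would be leaving citrate for DMEM, which has about 1.8 mM calcium. That probably allows some nonspecific activation before they touch the cells, although the mechanism hasn't been shown directly. I could end up supplying weakly conditioned batches, and the screen could miss a real change in drug sensitivity.

Since medium calcium can blunt induction, I'll titrate EGTA before making any batches. About 2 mM, roughly matching the calcium, can strengthen vimentin induction, while more than 3 mM can nearly abolish it. The evidence is slim, so I need our own optimum. I'll test 0, 1, 1.5, 2, 2.5 and 3.5 mM, each with buffer, platelets or 20 ng/mL TGF-β. EGTA goes into fresh medium immediately before the platelets, which go in at 2 × 10⁷/mL. After 18–20 hours I'll rinse and harvest RNA, then adopt the dose that gives the most platelet induction without altering baseline expression, the TGF-β response or attachment.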